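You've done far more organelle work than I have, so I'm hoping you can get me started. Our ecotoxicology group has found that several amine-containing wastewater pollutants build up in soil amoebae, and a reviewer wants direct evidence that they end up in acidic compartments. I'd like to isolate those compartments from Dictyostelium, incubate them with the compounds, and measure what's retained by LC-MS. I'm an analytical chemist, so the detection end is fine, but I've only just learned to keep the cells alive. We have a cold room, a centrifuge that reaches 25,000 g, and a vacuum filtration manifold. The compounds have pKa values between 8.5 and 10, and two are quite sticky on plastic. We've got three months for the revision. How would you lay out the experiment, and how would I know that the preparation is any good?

I'd compare uptake into a crude vesicle fraction with and without its pH gradient, since that difference demonstrates acid trapping.

Break cells through 5 µm polycarbonate filters in cold 210 mM sucrose, 20 mM HEPES-Tris, pH 7.3. Keep monovalent salt below roughly 25 mM, or the vesicles may clump and lose acidity that ATP may not restore. This varies between labs, so check both before using more.

Clear at 800 g for five minutes, then pellet at 20,000 g for ten minutes. Resuspend with added 10 mM KCl and 2 mM MgATP, and promptly incubate with 1 µM compound for 15 minutes at 22 °C, alone, with 100 nM concanamycin pretreatment, or with 20 mM ammonium chloride. Collect on glass-fibre filters, rinse briefly with cold buffer, and extract with methanol. Use glassware and vesicle-free blanks, pelleting instead if filters bind too much.

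A good preparation shows acridine orange quenching that ammonium chloride reverses, with an ATP-dependent part that concanamycin blocks. Spend month one achieving that, then run three independent preparations with chloroquine as a positive control. Test the inhibitors on intact cells too, as your fallback.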